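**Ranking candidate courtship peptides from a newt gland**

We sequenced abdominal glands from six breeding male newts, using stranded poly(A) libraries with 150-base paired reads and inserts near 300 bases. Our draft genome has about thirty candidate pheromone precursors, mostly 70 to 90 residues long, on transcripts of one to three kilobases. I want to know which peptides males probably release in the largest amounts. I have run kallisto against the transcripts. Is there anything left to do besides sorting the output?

**Accepted answer:** Yes, find out where those reads sit. Your coding sequences (CDSs) are only about 250 bases long. If a lengthy 3′ untranslated region (UTR) is covered much more deeply, kallisto's TPM will exaggerate the peptide-coding RNA, possibly promoting a pheromone that males hardly make.

Don't simply rerun kallisto on extracted CDSs, which are shorter than your typical fragments. Map to the genome with HISAT2 and curate the thirty gene models. For every coding gene, total the bases aligned within its CDS and divide by CDS length. Treat overlapping mates as one observation, apportion multimappers, and combine copies you cannot distinguish. Rescale these depths to sum to a million per male, then order candidates by their six-male mean.

Examine coverage for high scorers and sharp fallers, making sure the mature peptide is covered. Also compare UTR-to-CDS depth ratios among transcripts of similar size, as no accepted threshold exists. Widespread 3′ excess suggests degraded RNA, while an isolated excess suggests something gene-specific, including misannotation or mismapping.

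The approach rests on few examples and ignores everything after the RNA, so try verifying it with LC-MS of gland fluid.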